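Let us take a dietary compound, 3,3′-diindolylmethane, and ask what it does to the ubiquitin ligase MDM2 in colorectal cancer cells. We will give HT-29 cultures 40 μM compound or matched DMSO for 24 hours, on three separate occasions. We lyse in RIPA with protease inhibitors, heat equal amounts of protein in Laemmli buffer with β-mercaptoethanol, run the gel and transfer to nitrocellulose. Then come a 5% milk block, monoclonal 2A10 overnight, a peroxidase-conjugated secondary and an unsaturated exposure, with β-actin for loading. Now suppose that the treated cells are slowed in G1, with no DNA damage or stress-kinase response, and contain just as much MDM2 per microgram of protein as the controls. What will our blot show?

The band depends on how much MDM2 reaches the membrane and how well the antibody binds it. We have loaded equal protein, containing equal MDM2, so only recognition could differ. Here we might hesitate, because 2A10 binds less well when MDM2 is phosphorylated within its epitope, notably at serine 395, and a phosphate would survive heating in Laemmli buffer. Could the treated band fade with no protein lost?

For that to happen, a sizeable share of the MDM2 would have to be modified in the treated cells alone. That phosphorylation is driven chiefly by ATM after DNA damage, and our cells have neither damage nor a stress-kinase response. Slowing in G1 gives us no particular reason to expect it, and any resting phosphorylation is shared with the controls. We can therefore take the unsaturated signal as a fair measure of the protein.

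Our blot will show an MDM2 band at about 90 kDa of essentially equal intensity in treated and DMSO lanes, with a treated-to-control ratio near one after normalising to β-actin across the three experiments.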